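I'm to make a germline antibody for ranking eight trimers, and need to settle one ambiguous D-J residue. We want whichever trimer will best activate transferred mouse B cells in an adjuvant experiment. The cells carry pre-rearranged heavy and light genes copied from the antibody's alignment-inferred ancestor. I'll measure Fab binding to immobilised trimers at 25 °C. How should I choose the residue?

Two-armed binding won't distort the ranking, since a Fab has only one site.

I am letting one sequence represent many cells, which is risky when each has assembled its own version. Human vaccinees make independent junctions, and their commonest residue may be absent from a donor's reconstructed ancestor. For them, I'd search unexposed repertoires with that position as a wildcard.

But that mismatch requires independent recombination, and my target cells inherit their junction ready-made. The inferred ancestor is their receptor, however rare it might be in people. Substituting a more common residue would only make my reagent less like them.

So I'll take the residue from the ordinary alignment, exactly as it appears in the knock-in, pair the heavy chain with the same light chain, and rank the trimers.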